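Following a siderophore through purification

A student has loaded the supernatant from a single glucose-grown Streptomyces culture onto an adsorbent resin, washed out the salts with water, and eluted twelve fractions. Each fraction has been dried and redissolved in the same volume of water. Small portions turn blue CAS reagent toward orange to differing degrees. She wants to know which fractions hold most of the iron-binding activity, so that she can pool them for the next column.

Most people would first assay each fraction against a water blank and pool the most active ones, and that is the correct procedure here.

More elaborate preparation is needed when CAS readings are used to rank or reject living strains. Secretion depends on the carbon source and can fall when phosphate is scarce, so such screens require parallel cultures on glucose and succinate and a check of the phosphate level. These fractions, however, all come from one harvest. Differences among them reflect separation on the resin, and growing the organism on another substrate would not help to locate the material.

Prepare desferrioxamine B standards in water. Add reagent to the standards, blank and fractions, wait for the color to settle, and measure absorbance at 630 nm. Find (blank − sample)/blank and read the concentration from the standard curve. Dilute and repeat any fraction beyond the linear range, correcting for that dilution. Then pool the fractions that span each activity peak. The equivalents are approximate, but they are adequate for this choice.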